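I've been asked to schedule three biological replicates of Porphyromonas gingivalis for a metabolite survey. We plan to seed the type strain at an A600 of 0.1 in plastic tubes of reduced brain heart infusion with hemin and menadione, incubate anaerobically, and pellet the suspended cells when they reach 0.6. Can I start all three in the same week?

The starting dose is fairly high and comes without a comparison. Driving a process hard can shrink its useful product. In yeast engineered to destroy a protein on demand, too much of the receptor responsible can leave more protein behind, possibly by keeping target and disposal machinery apart.

With P. gingivalis, the product that can suffer from dense seeding, for unknown reasons, is biofilm on bare plastic. For that to spoil my schedule, I would have to need attached cells. I'm collecting suspended ones at a fixed density, so attachment never enters into it, and 0.1 is an ordinary way to start this slow grower in broth.

I'll keep 0.1 and book one week. I'll reduce the medium for at least 48 hours, inoculate from three independent cultures, and harvest each as it reaches 0.6.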